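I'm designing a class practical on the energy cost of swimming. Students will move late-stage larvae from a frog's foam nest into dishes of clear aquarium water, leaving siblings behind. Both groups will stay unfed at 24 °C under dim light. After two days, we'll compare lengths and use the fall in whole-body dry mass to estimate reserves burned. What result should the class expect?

Your calculation treats intake as zero because no one provides any. Yet a background can deliver the very thing being withheld, and its contribution then goes uncounted. Microbiologists meet this when a protein digest in their medium delivers iron, letting bacteria flourish without an added iron carrier.

Your equivalent is whatever lives or settles in the aquarium water. Swallowed material adds mass even if undigested, so the swimmers may lose less than they burn, and might even be the larger group. Students could conclude that swimming is cheap, or that water improves yolk conversion. I can't predict the size of the error.

Be prepared for larvae in that clear water to have full guts and feces by day two, with their nest siblings still crammed with yolk. Have students examine the undersides of both groups microscopically, at transfer and at several matched times, opening opaque bellies after euthanasia. They should record yolk, foreign material and feces separately, and calculate budgets only for the period before ingestion. Any later size difference should be reported with feeding and yolk use as alternative or combined explanations.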